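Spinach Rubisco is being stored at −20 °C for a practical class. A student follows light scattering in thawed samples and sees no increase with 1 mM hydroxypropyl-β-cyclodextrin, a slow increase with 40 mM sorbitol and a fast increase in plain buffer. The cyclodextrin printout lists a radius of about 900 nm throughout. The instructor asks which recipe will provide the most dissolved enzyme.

**Question 1. What does the cyclodextrin result establish?**

It shows that large aggregates formed before the first reading and then stopped growing. Because big particles dominate scattering, the trace could be equally flat with most of the Rubisco soluble or almost none. It gives no evidence of rescue.

**Question 2. Can the doses tell you which sample fared better?**

They cannot. Submillimolar cyclodextrin or polysorbate 80 benefits some proteins, yet preventing precipitation can take tens of millimolar cyclodextrin. Sorbitol may preserve more despite its rising signal. Evidence comes from few proteins, so Rubisco needs its own test.

**Question 3. How should the student decide?**

She should freeze Rubisco with each additive, from well below 1 mM through tens or hundreds of millimolar, then thaw and centrifuge all samples identically. The sedimented fraction is 1 − A/A₀, where A is supernatant protein absorbance and A₀ belongs to never-frozen enzyme. She should choose a recipe that brings this to zero, then verify assembly and activity before the class.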